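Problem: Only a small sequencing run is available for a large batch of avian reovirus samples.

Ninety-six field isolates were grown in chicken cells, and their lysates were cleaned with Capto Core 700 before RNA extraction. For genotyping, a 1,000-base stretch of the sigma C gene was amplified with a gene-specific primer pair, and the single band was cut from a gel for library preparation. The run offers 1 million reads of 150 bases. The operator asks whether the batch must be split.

Reads are a sample of whichever DNA molecules enter library preparation. Here those molecules are copies of one viral region, selected by two specific primers and then by size. Nearly all usable reads should therefore belong to that region.

Host material becomes a problem in a different workflow, where whole genomes are amplified from resin-treated lysate with a single primer. That reaction also copies the chicken RNA that passes the resin, often leaving field isolates at a few percent viral reads, and it calls for rRNA depletion before cDNA synthesis. An excised, gene-specific product has already left that background behind. Depletion is unnecessary, and the batch can be planned like any amplicon run.

1. Measure each purified product by fluorescence, then fragment and index it with the usual kit.
2. Calculate raw reads per sample as desired depth × amplicon length / (usable read length × fraction passing filters). For 200×, with two-thirds passing, this is 200 × 1,000 / (150 × 2/3), or 2,000 reads.
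3. Compare that with the supply. One million reads shared among 96 libraries gives about 10,400 each, roughly five times what is needed.
4. Normalize the libraries and combine them in equal molar amounts. Uneven pooling is the likeliest reason for any sample to fall short. Carry a no-template control through to reveal cross-contamination.
5. After sequencing, trim adapters, primers and poor-quality bases, and assemble each amplicon. Confirm that it is sigma C and check depth along its length, particularly near the ends.
6. Compare each consensus with reference genotypes. Look into well-supported mixed positions, which can indicate more than one strain, and reload any library that received too few reads.

There is no need to split the batch. Report the results as sigma C genotypes, since they do not describe the rest of the genome.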